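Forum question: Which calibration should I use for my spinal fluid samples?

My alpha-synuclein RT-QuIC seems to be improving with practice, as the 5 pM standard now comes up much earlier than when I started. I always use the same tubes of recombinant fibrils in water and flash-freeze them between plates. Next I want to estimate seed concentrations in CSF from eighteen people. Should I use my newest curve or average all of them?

Build a new one. Refreezing fibrils diluted in water can itself shorten lags, especially in weak standards, which would make unknowns read low. Averaging keeps that bias. The evidence is limited, so check by running fresh dilutions beside your old tubes.

For your samples, dilute single-use concentrate into seed-negative CSF, where a few freezing cycles have no obvious effect. CSF itself can speed or inhibit seeding, so also spike one dose into several donors' negative CSF alongside water. That shows the direction and spread in your assay. Report quantities across people as approximate.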